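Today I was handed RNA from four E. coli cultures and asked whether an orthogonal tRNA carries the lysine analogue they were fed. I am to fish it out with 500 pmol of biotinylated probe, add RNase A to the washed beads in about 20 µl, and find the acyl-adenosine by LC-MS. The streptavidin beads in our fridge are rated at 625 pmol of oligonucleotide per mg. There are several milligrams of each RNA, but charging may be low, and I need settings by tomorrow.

My instinct is to be generous with beads, but I have to get the product back off them. After the probe is accommodated, doubling the pellet in this volume could lose me well over half the signal, and I might call a charged tRNA empty.

So I will size the pellet first. Taking 1.25 × probe ÷ capacity gives 1.25 × 500 ÷ 625, or 1 mg. That is bulky because these beads have low capacity. Before accepting it, I will try 250 pmol of probe, which needs 0.5 mg.

My bench plan is as follows.

1. I will anneal that probe to 250 µg of RNA at 50°C for one hour in 500 µl of 2× SSC at pH 4.8, then cool, bind to the beads, and wash with the same buffer.
2. I will take the pellet up in 10 µl of buffer and give it 11 µl of RNase A (1.5 U/µl, in 200 mM sodium acetate). Ten minutes at room temperature will be followed by 2.2 µl of 50% trichloroacetic acid.
3. After spinning, I will remove a set aliquot, add a set amount of leucine-enkephalin, and measure the liquid remaining, since wash carryover varies.
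4. My readout will be the 2′ plus 3′ area over the standard area, times total supernatant volume over aliquot volume.
5. I will believe a peak only if it disappears without RNase and with an unrelated probe.

The support for these bead amounts is slim, and ours may behave differently. I will therefore begin with one RNA at 0.25, 0.5, and 1 mg of beads in triplicate, then lock in the smallest amount that comes close to the best response. If the analogue is still hard to see, my next move is 500 µg of RNA for all four cultures.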